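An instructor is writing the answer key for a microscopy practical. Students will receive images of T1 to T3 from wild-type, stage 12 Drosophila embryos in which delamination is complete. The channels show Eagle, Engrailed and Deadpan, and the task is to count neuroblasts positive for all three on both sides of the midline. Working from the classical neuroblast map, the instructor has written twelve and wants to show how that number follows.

A cell enters this count by passing three filters, so the answer follows from what each retains. Deadpan selects neuroblasts. Eagle narrows these to five per thoracic hemisegment: the classical NB2-4, NB3-3, NB6-4 and NB7-3, plus a cell provisionally named NB3-4.

If the exercise stopped there, the classical map would give too few. It would also mislead anyone naming NB3-3, because the additional, Msh-positive cell takes its expected place, with Msh-negative NB3-3 lying laterally beside it.

This exercise also requires Engrailed, however. That filter removes NB2-4, NB3-3 and NB3-4 together, leaving only the posterior pair, NB6-4 and NB7-3. The extra neuroblast never enters the total, and an Msh channel would change nothing. Both counted cells are still present at stage 12, since they die only around stages 13 to 15.

The usual calculation therefore holds:

2 cells per hemisegment × 2 sides × 3 segments = 12 cells.

The instructor can keep twelve in the key and use the images as they are.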